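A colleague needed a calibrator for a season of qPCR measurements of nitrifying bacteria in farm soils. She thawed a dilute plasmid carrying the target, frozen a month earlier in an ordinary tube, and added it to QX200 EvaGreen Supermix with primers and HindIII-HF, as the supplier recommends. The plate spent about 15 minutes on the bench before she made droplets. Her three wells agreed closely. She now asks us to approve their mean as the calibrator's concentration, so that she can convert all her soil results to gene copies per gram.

The value should not be approved yet, because nothing shows that the plasmid was cut. In this supermix, HindIII-HF can leave most plasmid supercoiled after 15 minutes at room temperature, although it cuts at 37 °C. Supercoiled templates can amplify poorly, giving intermediate droplets and a low count. Replicates share that error, so their agreement is no protection, and an error in the calibrator passes into every soil result.

She should establish the digestion first.

1. Confirm on the map that the enzyme cuts the plasmid once, outside the amplicon.
2. Make two 22 µL reactions, each with 1× supermix, 5.5 U of enzyme and about 140 ng of plasmid from the concentrated stock.
3. Hold one at room temperature and one at 37 °C for 15 minutes.
4. Run both on agarose beside uncut plasmid and a digest in the enzyme's own buffer. Cutting replaces the fast supercoiled band with one at the full linear length.
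5. Adopt the condition that resembles the buffer digest, probably 37 °C, and apply it before making droplets. If neither does, change enzymes, or digest separately and dilute into the mix.
6. Compare warmed and unwarmed blanks to make sure that warming adds no positives.

The evidence for poor cutting comes from one laboratory and one formulation, and it supplies no correction factor. She needs her own gel and a new count.

Her month-old dilution is a separate concern. Dilute plasmid frozen in ordinary tubes can lose most of its measurable copies over several weeks, possibly by sticking to the plastic, and digestion will not restore them. She should remeasure the stock fluorometrically, dilute afresh and use that dilution within four days for both the droplet count and the qPCR curve. She can then convert the soil results.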